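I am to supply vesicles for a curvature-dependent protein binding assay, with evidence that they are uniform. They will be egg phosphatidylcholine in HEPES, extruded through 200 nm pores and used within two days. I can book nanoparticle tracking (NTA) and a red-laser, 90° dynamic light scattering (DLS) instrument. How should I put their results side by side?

One instrument counts particles and the other weights them by brightness, so I'm tempted to convert. But any weight that peaks inside a distribution can fade both tails and make it look tighter. Here the thin-shell scattering weight peaks near 225 nm and vanishes near 350 nm. That is probably why converted NTA relative variance typically falls 40% below the DLS polydispersity index (PDI), with the means agreeing no better. I could end up attributing binding to one curvature when many are present.

So I'll keep NTA number-weighted. I'll fit by iterative maximum likelihood from a uniform start, stopping when chi-squared changes by under 1%. Then I'll compare the mean with the cumulant diameter, expecting it to be up to 20% lower, and variance over squared mean with PDI, expecting agreement usually within 0.05. I'll label both weightings and judge uniformity from the two widths together.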